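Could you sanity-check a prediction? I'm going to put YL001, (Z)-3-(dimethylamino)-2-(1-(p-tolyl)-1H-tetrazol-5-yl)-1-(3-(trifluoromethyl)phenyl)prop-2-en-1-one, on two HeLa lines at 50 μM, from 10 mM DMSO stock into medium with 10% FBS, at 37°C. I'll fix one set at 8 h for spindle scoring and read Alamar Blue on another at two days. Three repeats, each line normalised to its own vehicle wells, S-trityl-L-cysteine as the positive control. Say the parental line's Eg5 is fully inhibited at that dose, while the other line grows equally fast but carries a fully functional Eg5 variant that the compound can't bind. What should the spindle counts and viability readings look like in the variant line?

Let's start with the mechanism. Eg5 pushes the spindle poles apart, so inhibited parental cells should accumulate in mitosis with monopolar spindles by 8 h, then show much lower Alamar Blue signal at two days. A functional variant that cannot bind YL001 should escape both effects, unless the compound does something else important at 50 μM.

The structure gives us one candidate: an α,β-unsaturated ketone that might react with cellular thiols or amines. But the β-carbon carries a dimethylamino group, which donates electron density into the carbonyl. We have an enaminone, effectively a vinylogous amide, and a much weaker Michael acceptor than an ordinary enone. The tetrazole and trifluoromethylphenyl groups pull some density back, and addition with loss of dimethylamine is possible, but such exchange usually benefits from acid or heat. To change our prediction, it would have to damage enough protein to slow growth at neutral pH, despite serum and millimolar cellular glutathione. That seems unlikely, although the structure cannot exclude every off-target effect.

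We also have 0.5% DMSO, which HeLa cells generally tolerate for two days. Any small effect is accounted for by matched vehicle wells, and the equal growth rates make the normalised comparison fair.

So we expect the variant line to show mostly normal bipolar spindles, with monopolar counts and mitotic index near its vehicle values, and viability near 100% of vehicle, well above the treated parental line. That rescue would support Eg5 as the cause of the parental response. S-trityl-L-cysteine should give monopolar spindles in the parental cells, but the variant may resist it too if the mutation alters its allosteric pocket, so a lack of response there would not mean the assay failed.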